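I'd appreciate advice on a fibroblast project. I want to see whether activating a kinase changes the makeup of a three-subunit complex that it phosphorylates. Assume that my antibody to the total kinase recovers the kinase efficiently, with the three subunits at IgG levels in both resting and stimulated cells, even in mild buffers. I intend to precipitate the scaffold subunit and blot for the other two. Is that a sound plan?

Yes, use the scaffold. The time to prefer a kinase bait is when it recovers a pool of complexes whose composition you can measure. Akt does so in Jurkat cells, where it reveals a rise in TSC1 on CBAP loss that subunit baits fail to show. Your kinase brings down no more complex than IgG does. Whether the contact is too brief or simply doesn't survive lysis, a subunit ratio from that eluate would be a ratio of background bands.

Prepare matched lysates from resting and stimulated cells, and precipitate the scaffold with IgG in parallel. Blot inputs and eluates for all three subunits, keeping exposures unsaturated. Divide each partner's signal by the recovered scaffold, and compare the two conditions across independent cultures. The inputs will tell you whether a partner's abundance has changed as well.

This measures the scaffold-containing complexes across the cell, so describe your findings in those terms. Proceed with the subunit pulldown as you intended.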